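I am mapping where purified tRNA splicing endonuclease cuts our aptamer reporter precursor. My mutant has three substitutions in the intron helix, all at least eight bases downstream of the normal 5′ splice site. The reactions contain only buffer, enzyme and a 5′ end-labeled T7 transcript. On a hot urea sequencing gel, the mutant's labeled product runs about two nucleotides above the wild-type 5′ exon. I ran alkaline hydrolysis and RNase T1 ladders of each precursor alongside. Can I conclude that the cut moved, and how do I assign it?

Yes, you can map this cut from the gel. A slower band is unreliable evidence when it is an intron circle, which may retain structure in urea and shift after a few substitutions despite an unchanged junction. Your reactions contain no ligase, and the label follows the linear 5′ exon. With an unchanged cut, that fragment would contain none of your substitutions and would be the same molecule in both lanes.

1. Identify the G positions in each T1 ladder, and use them to number the corresponding hydrolysis ladder.
2. Match each product to the ladder from its own precursor. The matching rung identifies the last nucleotide before the cut.
3. Confirm that the band is absent without enzyme and appears at the same position in an independent reaction.

If the offset holds, report that the mutant's 5′ cleavage site lies about two nucleotides downstream under these conditions. This label does not locate the second cut once the first has occurred, so use a 3′ end-labeled substrate if you want that site too.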